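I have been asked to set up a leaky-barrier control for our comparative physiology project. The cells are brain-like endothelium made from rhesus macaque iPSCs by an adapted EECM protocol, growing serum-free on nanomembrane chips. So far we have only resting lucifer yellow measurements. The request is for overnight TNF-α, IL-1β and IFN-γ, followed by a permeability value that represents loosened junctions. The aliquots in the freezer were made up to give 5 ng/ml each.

Those aliquots would probably give me plenty of leak, but it might be dye crossing empty membrane. The human counterparts of these cells activate at around 10 pg/ml of each cytokine, mostly lose their barrier around 25, and start disappearing at 50 to 100. Our planned dose is two hundred times the one I would choose for breakdown.

I cannot assume macaque cells match. The human guidance rests on one line and one platform, and it is unknown whether synergy, lack of serum or cell type explains it. I therefore need my own series: 0, 1, 10, 25, 50 and 100 pg/ml each, applied apically for 18 hours in our actual medium. I will go higher only if the layers stay intact and tight.

The decisive job comes the next morning. Before adding dye or fixative, I will scan every membrane edge to edge under phase contrast and note whether any gaps exceed one cell. Otherwise I could never say whether a hole came from treatment or from my washes.

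Then I will run lucifer yellow for an hour. Collected concentration times collected volume, divided by the product of input concentration, time and membrane area, gives me Ps. Coated chips without cells give me Pm, and 1/Pe = 1/Ps − 1/Pm isolates the endothelium.

My provisional categories, in 10⁻³ cm/min, are tight up to 0.6, leaky up to 1.5 and disrupted beyond that. If our untreated chips are far from 0.4, I must reconsider those boundaries. Any chip too wrecked to assay stays in the table, or its dose will look gentler than it is.

Finally, I will stain for ICAM-1, normalize to that day's controls and count nuclei. I want the lowest dose that reliably disrupts the barrier while keeping the cells in place. My first guess is 25 pg/ml, but I will not write it into the protocol until I have seen the membranes.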